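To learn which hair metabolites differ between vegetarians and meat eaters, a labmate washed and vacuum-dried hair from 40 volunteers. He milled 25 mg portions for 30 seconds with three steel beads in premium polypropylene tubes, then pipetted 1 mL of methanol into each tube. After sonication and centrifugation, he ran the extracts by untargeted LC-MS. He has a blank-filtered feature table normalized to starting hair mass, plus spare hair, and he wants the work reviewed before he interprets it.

Extracting in the milling tube is the usual way to keep all the powder, but it exposes bead-scratched plastic to methanol. Even premium tubes then give up contaminants, which raise the background and can suppress hair metabolites. His filter discards false features, yet a suppressed signal stays suppressed. Lost powder is the easier problem, because a balance can account for it.

He should mill the spare hair as before, then pour the dry powder into a clean, tared microcentrifuge tube before adding any solvent. The beads and anything stuck to the wall stay behind, with no scraping or rinsing. After weighing, he can extract as he did originally and calculate:

Normalized intensity = feature intensity / transferred powder mass.

His blanks need the same milling and a mock transfer, and features under three times the blank should go.

How much this helps is not well established and will depend on his tubes. He can find out by comparing total signal and feature counts between transferred blanks and blanks extracted where they were milled. Empty tubes may wear differently, so he should also look for polymer series in the hair extracts.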